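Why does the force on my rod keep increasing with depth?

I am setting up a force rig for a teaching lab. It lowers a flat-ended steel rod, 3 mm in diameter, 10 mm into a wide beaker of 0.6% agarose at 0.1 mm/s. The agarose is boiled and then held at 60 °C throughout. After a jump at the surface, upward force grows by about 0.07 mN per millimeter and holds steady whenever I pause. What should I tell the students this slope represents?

Most people would start by calculating buoyancy, and that is the right choice here.

A rising force needs more investigation when the agarose has set. In a gel, a blunt microprobe can drive cone-shaped cracks and squeeze the material beneath it, producing slopes tens of times greater than a slender point making a straight cut. Rubbing along the shaft can also raise force severalfold. You would have to film the crack with dye and check withdrawal force before blaming either.

Your agarose has stayed at 60 °C since boiling, so it is liquid. It flows around the rod and cannot hold a crack or grip the shaft. Go ahead with Archimedes' principle.

1. Zero the sensor with the rod in air, once its temperature has settled.
2. Leave out the jump at contact, which comes from wetting and the meniscus.
3. Fit a line to upward force against immersion depth over the remaining travel.
4. Calculate the expected slope as ρgπr², where ρ is liquid density, g is gravitational acceleration and r is rod radius. With about 1,000 kg/m³ and 0.0015 m, you get about 0.07 N/m, which is 0.07 mN/mm.
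5. Compare that with your fit. It matches the value you quote, and the force persisting during pauses shows that viscous drag contributes little.

The wide beaker makes the rise in liquid level negligible. Do shield the sensor from warm vapor, because thermal drift could distort a signal this small. For a quick check, repeat the run in water at the same temperature, where the slope should be nearly identical.

Tell the students they are weighing the displaced liquid. If they later move on to set gels, be aware that published insertion results are mixed, and have them check the behavior on your own rig.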